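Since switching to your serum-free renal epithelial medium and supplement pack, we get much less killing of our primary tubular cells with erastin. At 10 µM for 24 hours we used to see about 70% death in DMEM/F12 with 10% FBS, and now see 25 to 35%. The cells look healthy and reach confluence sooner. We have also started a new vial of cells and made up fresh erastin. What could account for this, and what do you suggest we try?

The medium is the likeliest cause. Serum-free supplements often contain selenium, antioxidants or hydrocortisone, which can alter ferroptosis sensitivity, and removing serum changes lipid and iron supply. Faster growth also matters, because dense cultures resist erastin.

We suggest growing the new cells in both media for three days, seeded to reach 50 to 60% confluence at dosing. Test 1 to 40 µM erastin for 24 hours, with and without 1 µM ferrostatin-1 to confirm ferroptosis.

If killing returns in both, density was responsible. If it returns only in DMEM/F12 with FBS, use that for the assay or omit separately supplied supplements one at a time. When testing hydrocortisone, read at about 16 hours too, since glucocorticoids may increase early erastin killing in tubular cells but reduce it later, possibly by limiting labile iron. If both cultures remain resistant, try another erastin lot, fully dissolved in DMSO and diluted just before use, then an earlier cell vial.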